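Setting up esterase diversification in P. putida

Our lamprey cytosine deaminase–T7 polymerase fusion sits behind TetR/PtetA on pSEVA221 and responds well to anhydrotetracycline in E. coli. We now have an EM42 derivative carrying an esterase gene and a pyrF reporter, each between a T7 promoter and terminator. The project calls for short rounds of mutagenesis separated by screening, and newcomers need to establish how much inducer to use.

1. First test whether the plasmid switches off in this strain, using GFP in the identical cassette and backbone. Despite its low copy number, expect nearly full expression without inducer.
2. Run cytometry on both hosts after zero, one and two hours with and without 0.5 µM anhydrotetracycline. Include empty vector, because untreated cells may be bright.
3. From the medians, calculate (induced − empty)/(uninduced − empty). Bright, overlapping peaks and a value near one mean there is no dose response to optimise.
4. If so, change or retune the regulator before running timed rounds. Otherwise mutations will accumulate from transformation onward, including during screening.
5. If continuous mutagenesis is acceptable, set its strength through the deaminase and uracil repair. Removing uracil-DNA glycosylase takes the lamprey fusion from about one mutation per selected clone to dozens, although selected clones do not represent the population.
6. Repeat the test for each new cassette. Evidence for this failure is narrow, labs disagree, and other designs called TetR/PtetA do regulate in this species.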